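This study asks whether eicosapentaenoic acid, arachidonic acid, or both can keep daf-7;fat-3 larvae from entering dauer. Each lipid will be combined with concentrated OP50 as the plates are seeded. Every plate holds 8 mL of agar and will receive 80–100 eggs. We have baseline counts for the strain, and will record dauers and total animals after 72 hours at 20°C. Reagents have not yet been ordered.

Dauer counts from supplemented lawns arise from two events: the lipid must enter the worm, and it must then affect development. An unchanged count can reflect failure of either. With this feeding route, free arachidonic acid can appear inactive at a dose where its methyl ester rescues, so comparing free acids could wrongly exclude both candidates.

Both lipids will therefore be supplied as methyl esters. Each plate will receive 4 µL of 100 mM ethanol stock, blended into the bacteria immediately before seeding, for 50 µM across the agar. Vehicle plates will receive 4 µL of ethanol. Cholesterol will stay at 13 µM, and 90 nM Δ7-dafachronic acid will confirm that the arrest is rescuable.

The primary outcome will be the difference in dauer fraction between each ester and its same-day vehicle, with independent experiments as replicates. Partial reductions will count as rescue.

The ester advantage cannot be assumed for eicosapentaenoate, so we will titrate that ester and run its free acid alongside. Neither lipid will be classed as ineffective until it or its products have been measured in washed worms.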